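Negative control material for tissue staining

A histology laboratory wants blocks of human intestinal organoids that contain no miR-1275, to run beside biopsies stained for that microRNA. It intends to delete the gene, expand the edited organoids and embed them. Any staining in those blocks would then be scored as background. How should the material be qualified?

Qualify it by measuring the mature RNA. Although annotated on chromosome 6, miR-1275 and miR-4466 also match transcribed ribosomal DNA, which older assemblies largely lack. Whether those repeats yield mature microRNA is unsettled, and laboratories disagree. In MCF-7 cells, removing the annotated miR-1275 gene eliminates its RT-qPCR signal, but organoids need their own test.

List possible sources by searching a complete assembly such as hs1. Then run RT-qPCR, with a spike-in, on unedited organoids and at least two sequence-confirmed clones lacking every gene copy. Accept clones that match a target-free blank while unedited organoids clearly exceed it.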